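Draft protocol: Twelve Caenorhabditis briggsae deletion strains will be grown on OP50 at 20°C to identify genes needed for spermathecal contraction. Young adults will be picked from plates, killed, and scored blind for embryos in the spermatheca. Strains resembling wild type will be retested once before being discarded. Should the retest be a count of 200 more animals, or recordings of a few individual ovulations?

Comments: The count shows that embryos left, without showing what moved them. Where two mechanisms deliver one outcome, losing either can pass unnoticed. Mammalian cells lacking the sorting factor AP-1, for example, still empty their Golgi on time, because cargo escapes through tubules.

Here crawling may push embryos through a feeble spermatheca, so you could discard real regulators. In C. elegans, a knockdown with normal occupancy can fail most transits when immobilized. The evidence is one gene, so for C. briggsae this is a suspicion, which recordings can test.

1. Advance strains with raised occupancy.
2. Immobilize the rest alive on 5% agarose with 0.05 µm beads, confirming that mounted wild types almost always complete transit.
3. Film about ten first ovulations per strain, for up to 30 minutes each.
4. Discard only strains whose failures and timings also match controls.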